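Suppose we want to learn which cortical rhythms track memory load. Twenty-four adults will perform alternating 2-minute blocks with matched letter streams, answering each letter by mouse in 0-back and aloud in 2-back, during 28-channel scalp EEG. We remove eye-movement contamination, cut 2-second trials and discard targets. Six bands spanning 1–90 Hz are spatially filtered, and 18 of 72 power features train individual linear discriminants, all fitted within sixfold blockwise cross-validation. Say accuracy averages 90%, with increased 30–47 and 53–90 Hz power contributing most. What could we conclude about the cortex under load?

I'll start with what this kind of decoding was built for: recordings from people sitting still and responding in the same way in every condition. It silently relies on that matching, because spatial filters and a discriminant use any reliable difference in variance, whatever its source. Do these recordings have that property? The letters are matched, but people click throughout 0-back and speak throughout 2-back, so load and response mode are completely confounded.

How much could speaking contribute? Jaw, lip and facial muscles produce broadband activity from roughly 20 Hz to well beyond 90 Hz, and tongue movement adds slow potentials. To mislead me, this only has to rival cortical gamma at the scalp, which is tiny, and speech muscle activity commonly exceeds it many times over. Increased power at both 30–47 and 53–90 Hz is just what I would expect from it. Effortful frowning might add a little, but speech alone could readily give 90% accuracy.

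Do the processing steps rescue it? Ocular correction leaves most muscle activity intact. Discarding targets doesn't help, since every letter gets an answer. Blockwise cross-validation prevents leakage, but the confound is present in every held-out block too. Nor can I simply retreat to the lower bands, because speaking and clicking also differ in their real motor and auditory cortical activity.

So I could conclude that the two tasks are distinguishable, most likely through speech muscle activity, but nothing about which cortical rhythms track load. I would use the same mouse response at both loads, or cross load with response mode, and record jaw and facial EMG. With responses matched, I would expect the high-frequency contribution to shrink substantially, with increased frontal midline theta and reduced parietal alpha the likelier markers of load.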